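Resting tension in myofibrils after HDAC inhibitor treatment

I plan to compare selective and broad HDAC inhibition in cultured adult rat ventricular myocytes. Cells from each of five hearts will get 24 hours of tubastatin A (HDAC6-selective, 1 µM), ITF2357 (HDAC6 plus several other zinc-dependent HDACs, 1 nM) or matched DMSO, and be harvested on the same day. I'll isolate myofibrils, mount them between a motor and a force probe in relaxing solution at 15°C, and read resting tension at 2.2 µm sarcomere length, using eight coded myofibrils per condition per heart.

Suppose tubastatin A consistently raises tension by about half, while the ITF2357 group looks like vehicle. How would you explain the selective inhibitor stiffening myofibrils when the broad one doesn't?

For this comparison to say anything about selectivity, both drugs must inhibit HDAC6 to a similar extent inside the myocytes. Tubastatin A at 1 µM is a conventional cellular dose and should inhibit it substantially. ITF2357 (givinostat) at 1 nM is a thousandfold lower, without a corresponding advantage in potency. Its half-maximal concentrations against isolated HDACs vary by assay, from roughly several nanomolar to a few hundred, and robust acetylation responses in cells generally take around 100 nM or more. It would need to accumulate enormously as free drug to close that gap, and 24 hours of exposure to a reversible inhibitor will not otherwise compensate. That arm is probably close to a second vehicle control.

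It is tempting to propose that inhibiting other HDACs softens myofibrils and cancels the HDAC6 effect. That could happen at an effective dose, but here it would require substantial inhibition of both HDAC6 and the opposing enzymes, and 1 nM is unlikely to deliver either. An off-target action of tubastatin is also possible, but a negative result with an underdosed comparator provides no evidence for it.

I would explain your result as a difference in effective dose: tubastatin inhibited HDAC6 and stiffened the myofibrils, plausibly through altered titin acetylation, while ITF2357 was too dilute to do much. Before starting, check whether 1 nM was meant to be 1 µM. Then titrate ITF2357 from about 10 nM to 1 µM, blotting for acetylated tubulin to report HDAC6 inhibition and acetylated histone H3 to report class I inhibition. I would expect both to look much like vehicle at 1 nM. Run the mechanics at a tolerated dose that matches tubastatin's tubulin acetylation and also raises histone acetylation. Only if tension still stays at vehicle levels would opposing HDAC effects or a tubastatin-specific action need explaining.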